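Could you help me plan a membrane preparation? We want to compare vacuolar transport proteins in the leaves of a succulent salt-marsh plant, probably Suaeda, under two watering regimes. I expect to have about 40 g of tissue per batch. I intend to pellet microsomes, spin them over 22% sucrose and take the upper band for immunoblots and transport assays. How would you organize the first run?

Use the first batch to decide which layer to keep. In Salicornia bigelovii shoots, tonoplast bands at an estimated 1.12 g/mL (26–31% sucrose) on overnight gradients, so collecting above 22% risks leaving much of it behind. With those shoots I would go straight to a continuous gradient. Dense banding isn't established for other halophytes, so your plant calls for a small test.

1. Measure leaf sap osmolality and match the homogenization buffer to it with sucrose. Homogenize cold, clear the debris and pellet microsomes at 100,000 × g. Leave out urea and carbonate washes, since transport assays need sealed, active vesicles.
2. Spin one aliquot over your usual 22% step.
3. Recover the upper band, the layer beneath it and the resuspended pellet separately.
4. Blot the same proportion of each for V-ATPase (tonoplast), plasma membrane H⁺-ATPase and PsbA (thylakoid). Equal protein loading would show only enrichment, and a band can be highly enriched while holding little of the total.
5. Divide the upper band's V-ATPase signal by the sum of the V-ATPase signals in all three samples.

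If the upper band holds most of the V-ATPase and little of the other markers, keep your method.

If it fails on either count, layer microsomes on a continuous 20–45% sucrose gradient and spin at 100,000 × g for 14 hours at 4°C. Collect twelve 2 mL fractions, read their densities with a refractometer and blot equal volumes for the same three markers. Work out each fraction's share of the total V-ATPase, and pool the fractions that form its peak for your comparison.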